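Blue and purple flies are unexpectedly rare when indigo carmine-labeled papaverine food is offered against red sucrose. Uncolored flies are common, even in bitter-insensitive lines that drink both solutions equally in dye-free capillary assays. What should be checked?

Check the dye pairing first, because papaverine can make indigo carmine less visible over time. Your capillary results suggest that flies are eating the papaverine food without being labeled, which would make blue feeders look uncolored and mixed feeders look red.

Put sulforhodamine B (0.5 mg/mL) in the papaverine food and indigo carmine (0.25 mg/mL) in the plain sucrose on every test plate, without a dye swap. Measure dye bias separately with red against blue plain sucrose. If the pairing was responsible, your bitter-insensitive lines should now be mostly colored and score near zero. To pin down the cause:

1. Test for dye loss in the food. Prepare dye with and without papaverine, matching solvent, pH, heating and standing time but omitting agar. Spin and read the supernatants at 610 nm. A blue pellet suggests precipitation, while fading without a pellet suggests chemical loss. If both are weaker than fresh dye, make it daily, add it after cooling and keep it dark.

2. Test for weak labeling in the fly. Give a bitter-insensitive line blue sucrose with or without papaverine in capillaries, aged as long as your plate food, and inspect the flies promptly. Paler bellies with papaverine despite equal intake implicate the combination. If both groups are pale, raise the dye concentration or shorten the run.

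3. If labeling is fine, check whether the blue food is drying out or setting differently, which could reduce feeding on plates.

If labeling stays poor, try Brilliant Blue FCF with the same controls, or rely on capillaries. Set aside the existing results, because missing papaverine feeders exaggerates avoidance and understates the fraction that fed. Counting uncolored flies as blue won't repair them, since some red flies may have eaten both foods.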